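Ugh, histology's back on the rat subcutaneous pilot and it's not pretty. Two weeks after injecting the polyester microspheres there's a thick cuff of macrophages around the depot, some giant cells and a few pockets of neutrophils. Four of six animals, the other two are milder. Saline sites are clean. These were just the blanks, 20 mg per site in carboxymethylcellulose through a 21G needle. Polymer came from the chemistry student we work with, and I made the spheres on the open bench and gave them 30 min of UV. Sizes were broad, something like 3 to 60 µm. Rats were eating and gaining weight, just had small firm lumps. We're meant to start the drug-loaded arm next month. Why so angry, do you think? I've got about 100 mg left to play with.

My bet is contamination, endotoxin or bacteria, on top of a normal foreign body response. Macrophages and giant cells are expected at two weeks, but neutrophil pockets are suspicious after open bench preparation. UV neither sterilises a powder reliably nor removes endotoxin.

Your fines probably contribute too, since spheres below about 10 µm get engulfed. Next I'd suspect residual solvent, monomer or catalyst. The carboxymethylcellulose could also be dirty, and saline sites don't control for it.

Ask for Gram stains on the existing blocks, and whether the macrophages are packed with small spheres. Use about 20 mg for endotoxin testing with a spike recovery control and 20 mg for culture, testing the vehicle alongside. Give the student 10 mg for NMR, ask which monomers went in and how the polymer was purified, and save the rest. Negative washings won't exclude endotoxin trapped inside.

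I'd remake them regardless. Reprecipitate the polymer twice, filter the solutions, and work aseptically with baked glassware and pyrogen-free water. Wet sieve to about 20 to 60 µm, vacuum dry thoroughly, and use sterile, low endotoxin vehicle.

Before the drug arm, run a small two week pilot comparing vehicle, new blanks at 5 and 20 mg, and medical grade PLGA spheres. If only your polymer stays angry, switch to PLGA or postpone. If it happens to be an α-ketoglutarate polyester of 1,10-decanediol, ask for a 1,8-octanediol version, since the decanediol particles can amplify inflammation in cultured macrophages. That may not hold in rats, so compare both on macrophages with and without LPS, then pilot the quieter one.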